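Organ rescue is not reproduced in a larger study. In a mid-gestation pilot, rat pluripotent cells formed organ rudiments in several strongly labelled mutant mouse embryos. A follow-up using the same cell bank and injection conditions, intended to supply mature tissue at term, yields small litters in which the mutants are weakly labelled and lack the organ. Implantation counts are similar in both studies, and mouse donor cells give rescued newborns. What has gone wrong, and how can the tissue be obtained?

Most likely, the highly chimeric embryos are dying between mid-gestation and term. Mouse embryos tolerate a large rat contribution poorly, so those with enough donor cells to build the organ are lost and weakly labelled ones survive. Similar implantation counts and rescue by mouse cells both fit this.

To confirm it, collect litters at about E11.5, E13.5, E14.5 and E17.5, scoring genotype, fluorescence and organ formation in every conceptus, including dead ones. Progressive loss of bright embryos indicates selective death. Healthy, bright mutants with regressing rudiments would instead suggest that rat tissue cannot mature in that host. Deliver term litters by caesarean, since mothers eat abnormal pups.

The most dependable route to tissue is to harvest rudiments just before the losses begin and mature them as grafts, usually for two to four weeks under the kidney capsule of immunodeficient mice. For kidneys, harvest at E13.5, since embryos with enough rat cells for rescue tend to die by about E14.5. Other organs may allow longer. Explant culture suits shorter maturation. Check donor origin, because vessels and stroma may be mouse.

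If the organ must develop in place, compare roughly two, four and eight cells per blastocyst, accepting that the window between rescue and death may be narrow or absent. Failing that, use donor cells engineered to contribute less outside the target lineage, or a mutant rat host.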